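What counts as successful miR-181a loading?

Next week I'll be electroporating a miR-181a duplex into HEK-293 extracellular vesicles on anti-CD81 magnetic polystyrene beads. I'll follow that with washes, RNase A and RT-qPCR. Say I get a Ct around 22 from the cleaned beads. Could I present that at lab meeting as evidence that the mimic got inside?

These beads adsorb mimic even without a pulse, and some survives washing and RNase, so that Ct includes background. The same background makes electroporation look weak beside a control, and extra washing barely helps.

Reduce it by blocking before you add the duplex: incubate the vesicle-coated beads with 25 µg/mL poly(A) carrier RNA in electroporation buffer for 5 minutes at room temperature. Keep your RNase treatment. Carry an unpulsed sample through the same block and cleanup, normalize both to U6, and show your lab the pulsed-to-unpulsed ratio.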